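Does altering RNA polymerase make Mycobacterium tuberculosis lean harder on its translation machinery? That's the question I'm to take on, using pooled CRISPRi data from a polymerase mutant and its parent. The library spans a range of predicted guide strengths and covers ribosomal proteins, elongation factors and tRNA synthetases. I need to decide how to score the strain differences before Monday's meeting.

Translation genes may well be very sensitive in the parent already. Some genes like that become more sensitive in a mutant while showing no dose response, and the area between curves can miss them. I could end up understating the very dependence I'm studying.

I'll hold on to flat, depleted curves and let fitted fitness at zero strength float, because the feeblest targeting guide can still repress. Then I'll compute f_mutant(0) − f_parent(0) next to area. On Monday I'll present as candidates all genes for which either 95% posterior interval excludes zero.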